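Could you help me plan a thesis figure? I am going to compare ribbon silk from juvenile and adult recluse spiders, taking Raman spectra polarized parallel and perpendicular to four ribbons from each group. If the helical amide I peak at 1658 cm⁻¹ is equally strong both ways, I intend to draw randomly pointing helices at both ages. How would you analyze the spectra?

Include 1266 and 1416 cm⁻¹ before drawing anything. In recluse ribbon silk, these helix-associated bands can be polarized when 1658 cm⁻¹ is not, so amide I cannot establish randomness. Whether that reflects canceling helix types or overlap with other aligned structures remains open.

For each ribbon, get P = (I∥ − I⊥)/(I∥ + I⊥) from the fitted heights of all three bands, checking that it withstands different neighboring peak counts and widths. Caption a group "no detectable helix alignment" only when all three are near zero. If just the extra bands stay polarized, mark its helix orientation as unresolved.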